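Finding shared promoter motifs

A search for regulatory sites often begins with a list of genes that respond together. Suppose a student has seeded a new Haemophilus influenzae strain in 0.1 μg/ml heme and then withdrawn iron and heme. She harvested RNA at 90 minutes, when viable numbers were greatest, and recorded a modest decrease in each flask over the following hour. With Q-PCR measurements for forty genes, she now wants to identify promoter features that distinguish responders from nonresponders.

RNA from heme-starved cells can become erratic before viable numbers start falling. The later decrease thus makes even her peak harvest suspect, and any misclassified genes would mislead the motif search.

She should first repeat the experiment with more seed heme, trying about 2 μg/ml and settling on the minimum that preserves viability well past harvest, with reproducible RNA and clear regulation. The error's size is poorly characterized and cannot be read from counts, so she must compare total and target RNA yields across independent flasks. The gene list should come from those validated cultures.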